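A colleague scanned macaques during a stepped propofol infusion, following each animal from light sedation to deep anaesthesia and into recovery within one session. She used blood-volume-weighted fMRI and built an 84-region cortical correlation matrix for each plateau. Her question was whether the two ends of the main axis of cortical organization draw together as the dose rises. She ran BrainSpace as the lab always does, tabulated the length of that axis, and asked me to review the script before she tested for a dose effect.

The script keeps the strongest 10% of each row and applies the normalized angle kernel before diffusion embedding. With so few regions, that combination can miss a real contraction, so a flat dose curve would settle little. Each region keeps only about eight connections, and the kernel, 1 − arccos(c)/π for cosine similarity c, gives even nonoverlapping profiles an affinity of 0.5. Lost contrast is a plausible cause, although it is untested.

I recommended these revisions.

1. Name the primary analysis before comparing doses. Cosine at 10% density with alpha 0.5 is reasonable.
2. Add normalized angle at 10%, 50% and 90% density, entered as sparsity 0.9, 0.5 and 0.1. Include denser cosine runs, though the benefits may not accumulate. These wide changes deserve the effort, whereas alpha changes little.
3. Verify that every affinity graph is connected. Sparse cosine graphs can split, and eigenvalues near one inflate the axis under λ/(1−λ) scaling. If this occurs, raise density for every plateau in every animal.
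4. Calculate range as the first gradient's maximum minus its minimum. Compare doses only under identical settings, and report standardized effect sizes for all variants, whatever their p-values.
5. Check that the variants agree in direction, and that any contraction reverses during recovery but persists through any control intervention that leaves the animal asleep.
6. Examine the second gradient's range and also dispersion, the summed squared distance of regions from their centroid across three gradients. For following arousal itself, consider eigenmode-based hierarchical integration too.

I added that this advice rests on few animals and one parcellation, with no direct test between pipelines. Setting her own effect sizes side by side will show how much the choices matter for her acquisition.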